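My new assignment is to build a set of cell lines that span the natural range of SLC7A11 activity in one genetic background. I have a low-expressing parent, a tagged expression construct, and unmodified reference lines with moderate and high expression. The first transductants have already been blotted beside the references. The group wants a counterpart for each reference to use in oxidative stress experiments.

Pairing up similar bands is tempting, but I would probably undershoot. SLC7A11 from a construct tends to give less uptake for a given band than the native protein does, even at moderate levels. It needs SLC3A2 to reach the membrane and probably has to win that partner from other transporters. My blot includes any protein stranded inside. A strong SLC3A2 band wouldn't prove that it all works, and neither would a rise over parental uptake.

So uptake has to decide the pairing.

First, I'll assay the parent and references together in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well. I'll stay within the linear time range and verify specificity with erastin. The cells must be unstressed, as peroxide pushes uptake up and glutamate depletion pulls it down.

Second, I'll calculate fold uptake as a line's background-corrected counts per cell over the parent's. Roughly two- to fivefold is moderate and tenfold is high, but my references set the targets.

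Third, I'll make and assay several expression levels, deliberately including bands clearly stronger than each reference. I'll keep and name lines by their uptake. Above all, I mustn't discard a functional match because it looks overexpressed.

Fourth, I'll plot uptake per unit of total protein against normalised band intensity to see my own shortfall. I can't borrow a correction factor, because the evidence is a handful of C-terminally tagged lines, and the tag or background could contribute. If we need the cause, I'll measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.

Finally, I'll check that each line behaves like its reference. In 1 mM hydrogen peroxide, around fivefold uptake can protect while around ninefold can increase death, so a missed target could reverse our conclusion. Glucose withdrawal would tell me less, since both levels become sensitive to it.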